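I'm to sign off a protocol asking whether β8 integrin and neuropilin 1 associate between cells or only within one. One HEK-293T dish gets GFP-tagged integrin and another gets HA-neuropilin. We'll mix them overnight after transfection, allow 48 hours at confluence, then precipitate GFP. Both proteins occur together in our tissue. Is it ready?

Too little contact would be the usual fear, but two confluent days should provide plenty.

What bothers me is that we've removed a normal companion for the sake of a clean readout. Companions can add contacts or hold things in position, so removing them understates binding. Mass spectrometrists can lose an inner sugar's effect on antitrypsin binding by trimming the chain's tips, through which it probably acts.

Our tidying removes neuropilin from the integrin's membrane. I'd expect a reproducible blank, and we'd wrongly write "only within one cell".

It isn't ready. The evidence is qualitative, but this integrin needs neuropilin transfected into its own cell to pull down a neighbour's detectably. I'll keep the original mix and add one whose bait cells also receive Myc-neuropilin. I'll blot for HA, which only neighbours make, and require it to beat empty-neighbour and combined-lysate controls, with a clean no-bait lane.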